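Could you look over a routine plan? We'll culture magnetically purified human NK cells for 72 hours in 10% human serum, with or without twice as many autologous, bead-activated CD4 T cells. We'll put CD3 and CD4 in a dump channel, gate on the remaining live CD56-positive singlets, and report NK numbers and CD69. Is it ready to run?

Your dump channel lets a marker decide identity under conditions unlike those that made it trustworthy. Any other population that comes to bear the marker will be filed under the wrong name, however reproducibly. Listeria typing has this trouble: some strains gain or lose marker genes and give another serotype's PCR bands, inflating its count on every repeat.

In your wells, what moves is protein. Activated T cells pass CD3 to NK cells during brief contacts, leaving about 6–40% CD3-positive, and by three days the main NK population can be CD4-dim too. You would dump real NK cells as T cells. Recovery would look falsely poor in mixed wells, and since contact also activates, CD69 induction would probably be understated.

Add a labelling step before you run it. Check purity, because stray T cells take up dye too, then give the NK cells 5 µM CFSE for 10–15 minutes at room temperature. Quench, wash and split that batch between conditions, adding unlabelled T-only wells to help set the boundary. Keep antibodies out of FITC. Harvest with EDTA, and count live CFSE-positive singlets, confirming CD56 and retaining CD3-positive and CD4-dim events.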